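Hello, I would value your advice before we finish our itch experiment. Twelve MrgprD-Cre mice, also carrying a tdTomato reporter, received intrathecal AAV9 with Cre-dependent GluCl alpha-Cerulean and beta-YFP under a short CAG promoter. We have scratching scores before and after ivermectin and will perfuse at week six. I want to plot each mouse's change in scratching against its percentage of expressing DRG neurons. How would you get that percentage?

The standard choice is a GFP antibody, but these fusions can remain too dim to call cell by cell even at six weeks. An unstable, probably low percentage would blur your plot. Base it on RNAscope for the tag transcripts instead.

Order the eGFP and control probes before perfusing, and confirm that the probe matches your tags. Keep the fixed cryosections RNase-free, pretreat with peroxide and protease, and hybridise at 40°C for two hours. Amplify, develop in a channel distinct from tdTomato, and add a neuronal marker. Verify RNA quality with the positive control.

Your threshold is the mean plus two standard deviations of neurons in identically processed and imaged negative-probe sections. Calculate the percentage above it from around 300 or more neurons per mouse.

Include Cre-negative mice injected with both viruses, since only they directly measure leak. Also check reporter overlap and spinal cord spread. Label your axis as mRNA for either subunit.

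The size of any antibody undercount is unknown, and staining adjacent sections would show whether it matters in your tissue.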